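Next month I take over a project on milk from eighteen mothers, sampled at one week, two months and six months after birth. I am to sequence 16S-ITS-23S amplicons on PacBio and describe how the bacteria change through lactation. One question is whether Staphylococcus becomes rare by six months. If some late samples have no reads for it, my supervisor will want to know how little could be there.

Most people would divide three by the read count, and sequence deeper for a tighter limit. I can't rely on that, because long-amplicon profiling can show nothing for an abundant genus while detecting it elsewhere. Positive early milk wouldn't validate my late zeros. The case for such dropout is still slight, and labs don't all see the same thing, so I must test our procedure.

I'll put a Staphylococcus-containing mock community through the full process twice, compare raw and filtered reads with its known sequences, and search the unassigned ones. Any processing loss gets fixed and retested. I'll also check key zeros with V3–V4 short reads from bead-beaten DNA, alongside blanks for the extra background.

Is this sure to work? No. A good mock speaks only for its own strains. Short reads do recover mock genera that long reads lose, but their detection limit is unsettled.

So I'll quote 3/N for covered strains if both replicates recover everything near expectation. If they don't, I'll write "not detected by this workflow" and get targeted qPCR before claiming Staphylococcus has become rare.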